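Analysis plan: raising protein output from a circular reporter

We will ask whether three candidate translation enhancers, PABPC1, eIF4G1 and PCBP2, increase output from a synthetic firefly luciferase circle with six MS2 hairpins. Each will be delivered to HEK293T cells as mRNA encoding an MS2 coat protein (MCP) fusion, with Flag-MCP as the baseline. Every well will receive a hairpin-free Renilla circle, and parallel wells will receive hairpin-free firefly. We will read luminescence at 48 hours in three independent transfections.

The baseline here is Flag-MCP, and every protein compared with it is a candidate enhancer. That settles a question that arises in other tethering designs. In cultured human cells, tethered CNOT7 and DCP1A strongly repress synthetic luciferase circles despite the absence of a cap or tail, and catalytically inactive CNOT7 also represses. This matters when someone is choosing a repressor or treating such a protein as an inert control. This study does neither, so the standard analysis applies.

1. For each well, we will divide firefly by Renilla luminescence.
2. Within each transfection, we will divide that ratio by the mean Flag-MCP ratio for the same firefly construct to obtain a fold change.
3. We will average technical wells and treat the independent transfections as replicates.
4. We will compare log fold changes between the hairpin-bearing and hairpin-free targets, adjusting for the three candidates tested.

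We will report fold changes with confidence intervals, and call a candidate a tethered enhancer if it raises output above Flag-MCP in a hairpin-dependent way.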